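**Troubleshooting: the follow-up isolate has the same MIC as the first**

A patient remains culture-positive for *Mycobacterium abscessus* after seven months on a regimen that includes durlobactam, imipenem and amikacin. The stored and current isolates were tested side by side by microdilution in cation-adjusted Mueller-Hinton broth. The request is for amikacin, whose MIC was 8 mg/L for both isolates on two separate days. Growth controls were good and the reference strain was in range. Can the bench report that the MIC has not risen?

Yes. A flat broth MIC in this species is misleading when the drug being measured is durlobactam. In laboratory strains, loss of PonA1 can raise that drug's agar MIC more than sixteenfold while the broth value doubles at most, so a durlobactam comparison belongs on agar. This patient has received durlobactam, but the drug in the wells is amikacin. It acts on the ribosome, and broth microdilution is the established way to detect resistance to it.

Complete the usual checks:

1. Confirm that the purity plates show no contamination and that the trays were read once control growth was adequate, normally at three to five days.
2. Divide the current MIC by the earlier one. Here, 8 divided by 8 is 1, well short of a fourfold rise.
3. Apply your laboratory's current amikacin breakpoints, under which 8 mg/L is susceptible.

Report the isolate as amikacin susceptible, with no change from baseline. No agar retest is needed for this request. The result applies to amikacin alone and does not describe the rest of the regimen.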